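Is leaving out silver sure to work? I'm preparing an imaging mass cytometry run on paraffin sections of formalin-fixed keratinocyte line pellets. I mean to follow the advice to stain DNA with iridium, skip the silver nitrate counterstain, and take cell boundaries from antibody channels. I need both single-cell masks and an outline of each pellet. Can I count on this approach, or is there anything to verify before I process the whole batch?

You can count on it to prevent the mixed flakes. These appear in pellet sections when iridium is followed by Tris-buffered saline (TBS) and 10 µM silver nitrate, probably because the stains precipitate together. Whatever the chemistry, a silver and iridium deposit cannot form without silver. What you need to verify is whether your antibodies cover the sample.

1. Stain with your antibodies and iridium as usual. These flakes are no reason to alter the iridium step.
2. Image a section and select cytoplasmic and membrane channels that stain well.
3. For each channel, find the 0.5th percentile, L, and the 99.5th percentile, H. Calculate (intensity − L) / (H − L) and clip to 0–1, so that the brightest marker doesn't dominate.
4. Average the scaled images and pair the result with your nuclear channel for segmentation.
5. Check that the composite covers the whole pellet before using it as an outline. If you see areas of nuclei with little composite signal, add a marker that stains those cells.

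Don't patch any gaps by simply adding silver back. It appears throughout cells even when flakes are present, so an attractive outline can include deposits. Nor would agreement between iridium and histone H3 clear the stain, since they correlate highly despite flakes.

If silver turns out to be essential, prepare four adjacent sections: iridium alone, silver alone after TBS, both with TBS between, and both with thorough water washes between. Inspect them all, and overlay the two metals to find shared flakes. Flakes with either single stain mean that the combination is not the whole problem. Water washing is only a first thing to try, so adopt it only if flakes form with TBS and disappear with water.

Otherwise, once the composite covers your pellet, run the batch without silver.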